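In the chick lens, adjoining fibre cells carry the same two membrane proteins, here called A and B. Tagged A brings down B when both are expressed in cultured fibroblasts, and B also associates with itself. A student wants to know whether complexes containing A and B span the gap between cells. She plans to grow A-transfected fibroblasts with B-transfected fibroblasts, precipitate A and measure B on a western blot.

Start from the possible sources of the band:

Recovered B = same-cell B + neighbour B + B bound after lysis + background.

Her plan isolates the second term by removing the first, which works only if they are independent. Yet A might capture neighbour B only once it has B beside it, for instance through a B-to-B bridge. Unless the fibroblasts supply their own B, which she should check, both terms then vanish together.

The terms must therefore be separated by labelling. She should mix cells expressing A plus B-Myc with cells expressing B-V5, using cytoplasmic tags that leave binding motifs free. V5 divided by precipitated A now contains no same-cell term.

Pooling lysates of separately grown populations estimates the third term. Empty-vector neighbours and a mix without A check the fourth. Her ratio must exceed the pooled and empty-vector values, with the A-free lane blank.

Support for such dependence is slim, so she should run her original mix alongside at similar expression. V5 recovery only with B-Myc present supports it, without showing that A touches the neighbour's B directly.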